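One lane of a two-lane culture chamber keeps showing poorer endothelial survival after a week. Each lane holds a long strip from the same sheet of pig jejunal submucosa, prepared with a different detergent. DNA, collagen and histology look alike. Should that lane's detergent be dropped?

Check the strips' texture first. Cutting lengthwise can put smooth submucosa in one lane and wrinkled submucosa in the other, a difference those assays miss. Smooth tissue can raise viability by around forty points, enough to disguise the better detergent as the worse, so these runs cannot rank them. Separate the regions, randomize each to both detergents, and rotate lanes. Compare day-seven viability within each region, using pigs as replicates. Evidence for the size of this effect is limited, so also compare smooth with wrinkled under one detergent.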